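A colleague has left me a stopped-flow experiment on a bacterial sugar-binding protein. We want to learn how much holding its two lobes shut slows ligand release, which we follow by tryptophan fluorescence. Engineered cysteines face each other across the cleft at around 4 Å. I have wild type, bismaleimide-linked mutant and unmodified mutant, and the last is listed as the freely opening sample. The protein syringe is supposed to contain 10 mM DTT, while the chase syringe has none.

My working assumption is that the "freely opening" sample is already tied shut. Thiols at that spacing can pair spontaneously, and 10 mM DTT may not separate them. Both mutant samples would then release sugar slowly, and I would understate the effect of closure.

I need release rates for all three proteins across 0, 10, 25, 50, 100 and 150 mM fresh DTT, initially allowing 30–60 minutes at pH 8 and room temperature. Here, breaking a disulfide should speed release from the unmodified mutant alone. The linked mutant cannot be opened by DTT, so it and wild type will reveal unrelated effects.

I will use the smallest dose and shortest wait at which the unmodified-to-linked rate ratio has risen and leveled off. Both syringes get that dose for both samples, so mixing never dilutes it. If DTT spoils the fluorescence signal, a matched single-cysteine protein becomes my baseline.

The hint that over 50 mM may be needed comes from one helicase, and my protein could reduce more easily. I will check acid-quenched samples, alkylated under denaturing conditions, by mass spectrometry.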